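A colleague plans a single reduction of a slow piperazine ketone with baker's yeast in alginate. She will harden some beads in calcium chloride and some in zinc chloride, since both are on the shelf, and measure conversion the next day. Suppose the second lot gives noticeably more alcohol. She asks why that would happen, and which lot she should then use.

That would resemble Candida parapsilosis WY12, whose fresh zinc beads take certain slow piperazine ketones about 10–30 percentage points further in a day. Zinc might assist a zinc-dependent reductase or make cells or gel leakier, but neither idea has been tested.

Baker's yeast needs its own comparison. She should split one slurry between the baths and run triplicates at matched cell mass and pH, measuring conversion at 2, 4, 8 and 24 hours, plus final enantiomeric excess. If zinc wins beyond replicate scatter with equal selectivity, she should use it. Otherwise, she should keep calcium.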